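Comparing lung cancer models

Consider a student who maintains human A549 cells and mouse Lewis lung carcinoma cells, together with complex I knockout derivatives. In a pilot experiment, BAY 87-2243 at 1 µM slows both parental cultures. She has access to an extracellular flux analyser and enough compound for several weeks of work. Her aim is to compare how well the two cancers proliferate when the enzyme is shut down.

Equal concentrations need not produce equal inhibition. A dose of BAY 87-2243 that silences complex I in a human line can leave most capacity intact in a mouse line while still slowing its growth. Full blockade may take some twenty times more. A difference in the ND1 subunit could contribute, but this explanation is unproven, and species has not been separated from tumour type. Each line therefore needs its own calibration.

The student first optimizes the uncoupler FCCP for each line. She then prepares inhibitor dilutions around 1 µM, extending to at least 20 µM for the mouse cells. After measuring basal oxygen consumption, she injects inhibitor, oligomycin, FCCP, and rotenone with antimycin A. A slowly entering drug such as metformin would instead require a 24-hour preincubation.

With F denoting the FCCP rate and R the rotenone/antimycin rate, she calculates:

Residual maximal respiration = (F treated − R treated) / (F vehicle − R vehicle).

The working dose is the lowest that brings this fraction close to zero. Uncoupling matters because it exposes capacity that may survive even after basal respiration has gone. The dose must also be deliverable: 20 µM at 0.1% DMSO calls for a fully dissolved 20 mM stock.

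Specificity is assessed genetically. She treats parental and knockout cultures for 72 hours with pyruvate and uridine present, then calculates 100 × (1 − treated fold growth / vehicle fold growth) for each. A high dose that spares knockouts is defensible, whereas any dose that inhibits them has off-target activity. In permeabilized parental cells, she confirms that ATP synthesis fails on pyruvate and malate but persists on succinate.

She can now compare the lines at their respective doses. With high glucose and both supplements, they should slow down with little apoptosis. Widespread caspase activation would suggest off-target toxicity, although nutrient-restricted cells may die from the intended blockade.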